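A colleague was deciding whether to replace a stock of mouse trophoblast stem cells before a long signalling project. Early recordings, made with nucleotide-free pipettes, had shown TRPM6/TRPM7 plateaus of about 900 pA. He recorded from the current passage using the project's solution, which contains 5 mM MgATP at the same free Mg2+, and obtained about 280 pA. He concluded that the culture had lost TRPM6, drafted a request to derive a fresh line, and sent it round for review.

These recordings do not justify a new line, because 280 pA is what unchanged wild-type cells should give. The request assumes that TRPM6 makes the current immune to MgATP, as reported for overexpressed heteromers. At native levels it only about doubles the IC50, from 1.5 to 3.2 mM. He should proceed as follows.

1. He should first calculate the expected plateau from I = I0 / (1 + ([MgATP]/IC50)^h). With I0 at 900 pA, an IC50 of 3.2 mM and h of 1.8, about 30% remains at 5 mM, which matches his measurement. Cells lacking TRPM6 would keep only about 10% of an already reduced nucleotide-free current. He was right to match free Mg2+, but that controls a different inhibitor.

2. He should then record from the present passage with both solutions in alternation, taking the outward current at +80 mV after about 400 seconds. A ratio near 0.3 fits normal cells, while one near 0.1 would justify examining TRPM6 expression directly. These benchmarks are calculated from fitted curves and may shift with free Mg2+, so an unexpected ratio calls for his own titration.

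3. He should confirm outward rectification and suppression by high internal Mg2+, so that leak is not counted as channel current. Loss of TRPM6 would leave a smaller, more MgATP-sensitive current, and loss of TRPM7 would leave none.

4. He should reconsider the project's solution. Using 1–2 mM MgATP should preserve about 630–800 pA, although a positive control must show that his pathway still works. About 3 mM would suit a search for relief from inhibition. If he keeps 5 mM to resemble cytosol, he must accept the small current.

5. He should base the project's cell numbers on the mean and variance in that final solution, since the early, larger currents understate the share taken by leak and noise.

The request should wait for the interleaved recordings. A fresh line would be expected to lose the same 70% in this solution.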